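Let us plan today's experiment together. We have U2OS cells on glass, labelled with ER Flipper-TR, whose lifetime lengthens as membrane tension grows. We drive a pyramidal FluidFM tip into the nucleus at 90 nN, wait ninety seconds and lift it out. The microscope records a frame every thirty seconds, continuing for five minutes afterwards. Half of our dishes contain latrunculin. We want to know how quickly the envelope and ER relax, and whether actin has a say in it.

Most of you would call retraction time zero and fit a decay from there. That assumes that taking the tip out only removes load. With a pyramid at this force, expect envelope and ER lifetimes to climb beyond where they stood during the hold. Could that be sluggish recovery? No, because sluggish recovery can only keep a signal high. An increase suggests that withdrawal has stressed the cell afresh. Perhaps membrane drags on the tip, though that is untested.

So change the probe. Take a sharpened cylinder with a 1 µm aperture and a 50° bevel. Its withdrawal should leave lifetime level or slightly lower. It also concentrates the load near the contact, which can uncover a drug effect that the pyramid would mask.

Then, for every cell, take the first lifetime after retraction minus the last in contact, treating envelope, ER and contact site separately. Compare that with drift in untouched cells and creep in cells kept indented equally long. This expectation rests on few cells, so measure its size and duration yourselves.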